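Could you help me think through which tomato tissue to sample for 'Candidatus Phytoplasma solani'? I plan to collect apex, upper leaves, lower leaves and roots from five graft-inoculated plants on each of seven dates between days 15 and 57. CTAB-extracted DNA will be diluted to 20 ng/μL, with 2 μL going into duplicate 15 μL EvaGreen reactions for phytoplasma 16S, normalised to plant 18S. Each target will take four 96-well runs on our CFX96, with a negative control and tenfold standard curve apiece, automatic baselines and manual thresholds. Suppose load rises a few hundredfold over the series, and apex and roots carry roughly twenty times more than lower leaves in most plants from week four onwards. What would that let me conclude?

The expected differences are easiest to judge in cycles. At near-perfect efficiency, twentyfold corresponds to about 4.3 cycles, and a few hundredfold to about eight. Any artefact must approach those sizes to overturn the interpretation.

The 140 samples span four runs per target, so shifts in amplification, fluorescence or threshold placement could enter the comparisons. Because 16S and 18S are run separately, their plate errors need not cancel. However, such shifts on one instrument are typically a fraction of a cycle, perhaps one cycle as a rough upper allowance, and each plate's standard curve largely corrects them when made from the same stock. Even a remaining twofold error would leave both main findings intact. It could matter for a close contest between apex and roots.

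The denominator could also differ between tissues, since old leaves may yield poorer DNA and root extracts can carry inhibitors and microbial DNA. However, the assay measures genomic 18S copies, so differences in ribosomal expression are irrelevant. Fixed DNA input and normalisation absorb much of the remaining variation, and a twentyfold bias from the reference would be conspicuous as an 18S shift of about four cycles. The pattern also makes biological sense, because a phloem-limited organism tends to move with assimilates towards growing shoots and roots.

The results would support a real, large rise in phytoplasma DNA relative to plant DNA, with apex and roots the better sampling tissues than lower leaves from about week four to day 57. The apex is the practical first choice because it is clean and accessible without uprooting, with roots a good alternative. That recommendation applies to these graft-inoculated tomatoes, and the stated pattern does not establish the best tissue before week four or rank apex against roots.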